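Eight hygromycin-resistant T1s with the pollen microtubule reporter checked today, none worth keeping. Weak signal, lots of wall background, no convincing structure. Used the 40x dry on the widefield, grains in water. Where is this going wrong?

Most likely it's the imaging, so keep all eight. The exine is strongly autofluorescent, and a dry 40x on a widefield will rarely resolve microtubules through it. Water also stresses or bursts grains, so even a good line could look like this.

Mount pollen from freshly opened flowers in germination medium under a No. 1.5 coverslip and use a confocal with a 60x or 63x immersion lens. For GFP, excite at 488 nm, collect about 500 to 530 nm and take 0.5 µm steps through the grain. Image wild type at identical settings. A single-locus T1 should give about half fluorescent grains, a handy internal control.

Tubes are easier still, because they have no exine. Assuming Arabidopsis, germinate for three to six hours at 22 °C in a humid box on 10% sucrose, 0.01% boric acid, 5 mM calcium chloride, 5 mM potassium chloride and 1 mM magnesium sulphate, pH 7.5, with 1.5% low-melting agarose. These are worth trying on the widefield with an oil lens too.

If they still match wild type, check the promoter, since 35S is essentially silent in Arabidopsis pollen and LAT52 is the usual replacement. With a suitable promoter, confirm the reporter by PCR, as hygromycin selection can let escapes through, and screen another twenty or so T1s.

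If they glow without filaments on the confocal, check what is tagged. Tubulin and EB1 fusions often stay diffuse in Arabidopsis pollen, especially grains. This varies between labs, so confirm by anti-tubulin staining that yours is missing real filaments. If so, switch to LAT52::mCherry-MBD (the MAP4 microtubule-binding domain), choosing a moderate expresser to limit bundling.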